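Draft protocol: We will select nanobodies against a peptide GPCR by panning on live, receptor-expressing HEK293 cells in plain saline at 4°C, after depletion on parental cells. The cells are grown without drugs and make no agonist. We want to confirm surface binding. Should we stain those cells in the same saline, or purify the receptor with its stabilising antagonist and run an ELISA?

Comments: Checking a binder in a minimal mixture raises the question of whether some support has gone missing, which would weaken a real interaction. In alpha-1-antitrypsin, trimming sugar tips can erase a binding advantage, probably by removing helpful contacts. Likewise, nanobodies selected on detergent-purified receptor may stain cells only with a ligand added, often the purification drug.

That trap requires a difference between selection and testing. Your clones will be chosen on drug-free cells in the very buffer used to check them, so nothing is withdrawn. Take the ordinary cell stain.

1. Incubate cells with 250 nM nanobody for an hour at 4°C.
2. Wash, add secondary reagent and read by flow cytometry, all in plain saline.
3. Keep clones giving about fivefold more signal than on parental cells.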